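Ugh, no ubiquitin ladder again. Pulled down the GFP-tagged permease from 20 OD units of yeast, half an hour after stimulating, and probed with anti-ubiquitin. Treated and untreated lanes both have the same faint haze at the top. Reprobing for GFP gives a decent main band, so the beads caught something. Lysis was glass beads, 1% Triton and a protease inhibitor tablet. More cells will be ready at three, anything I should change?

Add N-ethylmaleimide (NEM). My best bet is that deubiquitinases are stripping the permease during lysis, since standard tablets don't block them.

1. Use 20 mM fresh NEM in the lysis buffer and 10 mM in washes. Keep everything cold and omit DTT, which quenches it.
2. Sample at 0, 5, 10 and 20 minutes, because ubiquitination often peaks well before 30.
3. Elute at 37°C for 15 minutes in SDS sample buffer with 8 M urea. Boiling aggregates permeases and could explain the haze.

Include an untagged control to see whether the haze is background, and overexpose the GFP blot to look for rungs above the main band.

If it's still blank, harvest into 10% TCA, lyse in SDS and urea, then dilute to 0.1% SDS for the pulldown.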